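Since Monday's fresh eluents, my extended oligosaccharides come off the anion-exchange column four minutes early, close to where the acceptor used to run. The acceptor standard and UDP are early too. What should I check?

Suspect Monday's eluents first. Because the acceptor and UDP moved too, the shift is chromatographic and gives you no reason to think your products have changed. Check these in order:

- The eluents may be too strong, through salt in A or an overconcentrated B. Compare conductivity with the old batch or earlier run logs, and check the weighing, stock dilution and hydrate form. Anhydrous salt weighed to a hydrate recipe gives too much.
- The pH may be wrong. Recalibrate the meter and measure both bottles. Lower pH can reduce phosphate charge, while overshooting and titrating back adds salt. If you use hydroxide eluents, suspect carbonate and remake them with fresh low-carbonate stock and degassed water.
- The column may not be equilibrated. Run a high-salt wash followed by at least ten column volumes of starting eluent.

The quickest test is to run the acceptor and UDP with the old eluents, if any remain, or with independently remade ones. Purge the lines first and confirm that each is in the right bottle.

If retention is still short, check flow and gradient proportioning, then try without the guard column and clean the column as the manufacturer directs. Meanwhile, assign peaks against standards run the same day, and spike one reaction with acceptor to confirm that the product is distinct.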